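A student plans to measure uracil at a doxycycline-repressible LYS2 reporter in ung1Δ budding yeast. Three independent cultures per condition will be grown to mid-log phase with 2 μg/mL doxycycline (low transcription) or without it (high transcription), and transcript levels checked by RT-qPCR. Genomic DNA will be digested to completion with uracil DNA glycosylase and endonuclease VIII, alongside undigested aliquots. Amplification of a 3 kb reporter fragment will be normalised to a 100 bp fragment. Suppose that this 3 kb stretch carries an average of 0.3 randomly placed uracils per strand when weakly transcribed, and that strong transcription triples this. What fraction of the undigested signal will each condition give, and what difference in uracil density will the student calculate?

Let's follow a uracil from the cell to the number. Without Ung1, it largely stays in the DNA through growth and extraction. The glycosylase then removes it and endonuclease VIII breaks that strand, so only uracil-free strands remain full-length templates. Breaks from handling occur in both aliquots and cancel.

In the undigested aliquot, we need the polymerase to copy through uracil. Taq does, whereas many archaeal proofreading enzymes stall and would erase the contrast. With ordinary Taq qPCR, this is no obstacle.

Could doxycycline itself change the uracil we start with? It would have to cut genomic uracil by about two thirds to mimic this effect. At 2 μg/mL it has little effect on yeast growth or general gene expression, and no evident route to such a shift in dUTP pools, so we can set that aside.

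Finally, we divide by the 100 bp signal. That fragment also loses templates, but at the same densities it carries only 0.01 or 0.03 uracils per strand. We therefore underestimate density by about 3%, which hardly matters.

The Poisson fraction surviving is exp(−0.3), or 74% of the undigested signal, with doxycycline, and exp(−0.9), or 41%, without it. Normalisation makes these about 75% and 42%. Taking the negative logarithm and dividing by 3 kb gives about 0.097 and 0.29 uracils per kb of strand. The student should find a threefold increase and a difference of about 0.19 per kb, close to the true 0.20.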